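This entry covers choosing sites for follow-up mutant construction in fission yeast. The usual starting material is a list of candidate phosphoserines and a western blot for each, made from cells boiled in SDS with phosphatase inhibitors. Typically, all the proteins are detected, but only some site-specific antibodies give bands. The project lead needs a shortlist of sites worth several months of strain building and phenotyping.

1. Keep blank sites on the list for now. Hot SDS can silence a phospho band despite inhibitors and good total signal, so you could discard a real site.
2. Freeze two pellets from one culture, so that only preparation will differ.
3. Boil one in SDS. Lyse the other cold with glass beads and inhibitors, and load it unheated.
4. Compare phospho-to-total ratios on one gel before enriching, which could repeat the loss.
5. Shortlist sites with specific bands under either treatment. This failure is sparsely documented, so judge each site separately.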